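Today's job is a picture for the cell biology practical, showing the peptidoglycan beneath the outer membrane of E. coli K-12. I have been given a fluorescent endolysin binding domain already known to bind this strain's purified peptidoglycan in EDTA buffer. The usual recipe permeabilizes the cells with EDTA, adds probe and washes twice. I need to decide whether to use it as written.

Could EDTA cost me the target? It could if I were asking which species a probe recognizes on their native surfaces. It disrupts outer layers that may hold the ligand, so I would need untreated cells of each, expected negatives included. But my target is peptidoglycan under the membrane. It stays in place, and this probe binds it in EDTA. Opening the membrane is exactly what the picture requires. I will follow the recipe, include the usual tag-only control and photograph cells that still look whole by phase contrast.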